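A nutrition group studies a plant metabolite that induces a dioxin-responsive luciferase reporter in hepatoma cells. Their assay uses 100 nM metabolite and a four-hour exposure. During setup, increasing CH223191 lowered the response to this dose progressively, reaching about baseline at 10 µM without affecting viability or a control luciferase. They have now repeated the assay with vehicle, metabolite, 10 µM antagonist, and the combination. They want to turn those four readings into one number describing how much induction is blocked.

Subtract the matching baseline from each metabolite reading before taking a ratio. The reason follows from what each well contains.

Vehicle wells give a baseline, B. Metabolite wells give B + S, where S is the induced light. The antagonist may alter basal activity, so its wells give a different baseline, C. Combination wells give C + fS, where f is the fraction of induction retained. Therefore:

f = (combination − antagonist alone) / (metabolite alone − vehicle).

The blocked fraction is 1 − f. Calculate it for each independent experiment and report the mean with a confidence interval.

Nothing in this derivation makes f small merely because the antagonist is in excess. With 100 nM SU5416 and 10 µM CH223191, f can remain near one, although the response requires the aryl hydrocarbon receptor. That is why each agonist needs calibration, and why weak blockade calls for receptor-deficient cells. Labs disagree about such resistance, so check any new pairing locally.

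This metabolite has already proved sensitive at the same dose, in the same cells. The group can read its inhibition in the usual way.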